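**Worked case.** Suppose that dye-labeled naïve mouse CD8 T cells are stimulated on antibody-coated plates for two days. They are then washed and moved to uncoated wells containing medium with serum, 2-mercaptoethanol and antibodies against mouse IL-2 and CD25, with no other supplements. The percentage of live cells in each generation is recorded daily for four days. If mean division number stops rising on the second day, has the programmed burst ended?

**Solution.** The design isolates an internal program by removing outside support, yet needs the cells to outlast that program. When the support also prevents death, a curve can flatten because cells are disappearing. Percentages conceal this, since they total one hundred however few cells remain.

Here the missing support is IL-2. If cells die before finishing, or the later generations die faster, the apparent plateau will understate the burst. The flat curve alone therefore cannot settle the question.

Human naïve T cells suggest a way forward. Blockade alone loses the cells needed for late estimates, but adding about 30 U/mL IL-2 together with anti-IL-2 and anti-CD25 maintains survival without extending division, even though the dose exceeds neutralizing capacity. Residual signaling through the receptor's beta and gamma chains may be responsible, but this is unproven, and neither the dose nor the outcome can be assumed for mice.

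Keep both mouse-reactive blockers constant and titrate IL-2, including zero and doses around 30 U/mL. Obtain absolute live counts, dividing those in generation i by 2^i to correct for expansion. Look for a dose that raises the late corrected total while leaving mean division number equal to that in adequately populated antibodies-only wells. If one passes both tests, read the plateau at that dose.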